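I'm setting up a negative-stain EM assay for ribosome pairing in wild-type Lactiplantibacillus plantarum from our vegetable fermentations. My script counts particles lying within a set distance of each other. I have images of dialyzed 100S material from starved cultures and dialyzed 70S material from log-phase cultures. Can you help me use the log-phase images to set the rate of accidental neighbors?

Set that rate with ribosomes from an hpf deletion strain, stained at the same concentration. Your species has long-form hibernation promoting factor, a dimeric protein that probably lets 70S ribosomes pair after collection. Even log-phase material may therefore hold many real dimers, which your correction would erase.

Inspect both wild-type samples for repeatable 30S–30S contacts, count dimers (D) and monomers (M), and report 2D/(2D+M) as a grid measurement only. This behavior is not established across species, so run the dialyzed 70S through another gradient and check for a 100S peak.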